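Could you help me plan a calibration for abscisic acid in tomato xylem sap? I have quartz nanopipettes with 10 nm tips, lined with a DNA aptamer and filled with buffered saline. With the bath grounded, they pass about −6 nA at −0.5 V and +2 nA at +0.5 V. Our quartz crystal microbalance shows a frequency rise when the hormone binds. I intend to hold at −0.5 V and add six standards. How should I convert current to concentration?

Calibrate at +0.5 V, where your current is smaller. At −0.5 V, even a working sensor may show almost no trend.

Your frequency rise suggests that binding contracts the DNA layer. This concentrates its charge and strengthens rectification, enlarging the large current and shrinking the small one. Contraction is also thought to slow ions in the layer, reducing both currents. The effects therefore roughly cancel at your planned voltage and add at the opposite one.

1. Record full voltage sweeps for the blank and every standard, matching their salt content to your samples.
2. At +0.5 V, plot (I − I0)/I0 against concentration, where I0 is the blank current. Expect a decrease, perhaps around a tenth.
3. Read samples from the sloping part of that curve. It may saturate well below the solution dissociation constant.
4. Confirm that log10(|I(+V)|/|I(−V)|), now about −0.5, becomes more negative, and that a scrambled-sequence pipette does not respond.

The evidence for this behavior covers few aptamers, so plot both polarities to verify it for yours.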